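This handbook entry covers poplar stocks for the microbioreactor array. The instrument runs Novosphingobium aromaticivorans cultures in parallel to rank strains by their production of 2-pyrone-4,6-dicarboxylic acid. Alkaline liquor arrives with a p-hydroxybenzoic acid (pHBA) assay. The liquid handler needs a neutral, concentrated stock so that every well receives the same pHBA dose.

1. Extract with ethyl acetate at pH 5.5. Avoid evaporating a pH 2 extract to oil, which can demand fourfold more ammonia and inhibit conversion despite its extra aromatics.
2. Transfer the pHBA into successive plain water washes, leaving colored material in the solvent.
3. Concentrate to about 75 mM and neutralize with ammonium hydroxide, since sodium inhibits more.
4. Label each stock with moles of ammonium per mole of pHBA, because equal substrate doses can hide unequal salt loads. Repurify stocks well above one.
5. Include pure pHBA wells, because this workup has had little validation.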